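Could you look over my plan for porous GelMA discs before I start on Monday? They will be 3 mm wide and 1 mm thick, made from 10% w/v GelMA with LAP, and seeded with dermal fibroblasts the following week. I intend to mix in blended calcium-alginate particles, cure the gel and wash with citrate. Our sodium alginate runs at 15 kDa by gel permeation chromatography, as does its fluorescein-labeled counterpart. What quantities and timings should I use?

Give the cured discs a full 48 hours in citrate, and use your alginate as it is.

Citrate only takes away the calcium crosslinks, so the freed chains still have to diffuse out through the GelMA. That becomes a problem with long chains. Even low-viscosity grades can be around 170 kDa and stay inside for days, which is why they need shortening by heat beforehand. Yours measures 15 kDa, already about the size that can leave a 1 mm disc in two days, so your plan can go ahead.

1. Dissolve the alginate at 20 mg/mL and gel it in 13 mg/mL calcium chloride.
2. Blend for 30 seconds, centrifuge gently for five minutes and pour off the supernatant. Expect irregular pieces up to roughly 400 µm across.
3. Stir them into your GelMA and LAP solution, using 16 g of wet particles per gram of dry GelMA.
4. Cast at 1 mm, chill at 5 °C for 15 minutes, and cure for ten minutes at 365 nm and 10 mW/cm².
5. Leach for 48 hours at 37 °C in phosphate-buffered saline containing 55 mM sodium citrate. The phosphate captures calcium too.
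6. Rinse out the citrate before seeding. The long soak is acceptable because your fibroblasts arrive afterwards.

Clearance has varied between laboratories and the evidence for it is qualitative, so make a few discs with your labeled stock and image them before and after leaching. Look especially at the center, and extend the soak if it still glows. A dark image does not exclude traces.

Handle the finished discs gently, since they will probably be more than ten times softer than solid GelMA. That softness does not demonstrate removal, because partly leached gels are soft as well. If the fibroblasts need to migrate inward, test pore interconnection separately.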